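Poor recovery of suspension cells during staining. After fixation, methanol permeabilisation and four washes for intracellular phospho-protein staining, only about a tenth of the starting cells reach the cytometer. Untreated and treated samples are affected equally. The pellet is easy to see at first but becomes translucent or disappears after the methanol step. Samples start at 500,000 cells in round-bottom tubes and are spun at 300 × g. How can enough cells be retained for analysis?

The cells are most likely being discarded with the supernatant, because methanol-treated cells pellet poorly at 300 × g. After fixation, spin at 800 × g for 5 to 8 minutes in a swinging-bucket rotor. Translucent pellets are normal.

Dilute the methanol with at least two volumes of PBS containing 1% BSA before spinning, and keep BSA in every wash to limit sticking. Use conical polypropylene tubes or a V-bottom plate, leave about 50 µl behind, and wash just once or twice before staining and once after.

Count a spare sample after each spin to locate any remaining loss. If there is mostly debris, fix in fresh 2 to 4% formaldehyde for 15 minutes and add cold methanol dropwise while vortexing gently. Failing that, start with one to two million cells.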